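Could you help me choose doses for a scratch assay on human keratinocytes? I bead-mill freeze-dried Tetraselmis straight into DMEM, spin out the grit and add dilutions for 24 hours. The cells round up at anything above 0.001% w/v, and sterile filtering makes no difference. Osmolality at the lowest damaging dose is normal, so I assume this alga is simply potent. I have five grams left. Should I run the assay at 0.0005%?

Your powder goes straight into the mill, so any growth medium that dried onto it enters the extract. Dissolved residues pass through filters and can cause much of the apparent toxicity. Normal osmolality only excludes bulk osmotic stress. Washing before disruption may raise the usable dose anywhere from slightly to hundreds of times or more.

Gently suspend the powder at 10% w/v in DMEM, pellet at the lowest effective speed and save the supernatant. Repeat once. Restore the starting volume, mill at 4°C and confirm breakage microscopically. Clear at 200 × g for 10 minutes, since harder spins or filtration may remove lipophilic constituents.

Titrate washed and unwashed extracts in tenfold steps from 1% to 0.0001%, based on starting powder mass, for your full 24 hours. Refine near the threshold, take half the washed limit and confirm viability.

Salts are suspected but unproven, so test the saved washes at matching doses, washing again if the last remains toxic. Compare protein and pigment across fractions too, because leaky algae would give a depleted extract that merely looks gentler.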